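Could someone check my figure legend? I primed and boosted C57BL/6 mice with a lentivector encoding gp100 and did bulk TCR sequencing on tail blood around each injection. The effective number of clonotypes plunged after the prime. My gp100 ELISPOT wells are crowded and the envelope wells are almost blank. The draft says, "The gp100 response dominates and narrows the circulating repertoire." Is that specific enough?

It claims more than you measured. A lentivector with no antigen can cut blood diversity by around an order of magnitude, much like the vaccine itself. Blank envelope wells say nothing about other particle components, residues from producer cells, or T cells making other cytokines.

For now, write: "Repertoire diversity decreased after immunization; contributions from gp100 and the vector preparation were not separated." Your ELISPOT independently shows that a gp100 response occurred.

To go further, repeat with a parallel empty-vector group, prepared identically and given by the same dose, route and schedule. Sequence both groups around each injection and subsample to one depth. Turn clone frequencies p into D = exp(−Σ p ln p), and plot log10(D_after/D_before) for every mouse. Your evidence for gp100 is the gap between groups.

That gap may be tiny even with a good vaccine, so also plot V/J usage and the total frequency of clones over 1%. These may distinguish the groups better, though support is thin. Check them against your between-mouse spread and validate candidates by multimer sorting.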